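A hasty reader of yeast micrographs could decide that the anchoring protein Pxl1 hardly matters for division. But if the cells carry a fluorescent tag on the wall-building enzyme Bgs1, that tag partly repairs the damage of losing Pxl1, possibly by stabilising the enzyme. A marker can change the size of what it measures.

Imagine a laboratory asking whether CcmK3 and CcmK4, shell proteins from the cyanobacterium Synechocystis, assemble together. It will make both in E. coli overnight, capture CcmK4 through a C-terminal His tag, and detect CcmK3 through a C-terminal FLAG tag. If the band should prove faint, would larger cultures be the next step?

Again, the only molecules observed are marked ones, and markers can alter how proteins survive and meet. Where the yeast tag makes a defect look small, these tags make an association look small. Scaling up would preserve the bias, and the laboratory might dismiss a real partnership.

The next step is to move a tag. CcmK4 tagged at its C-terminus appears to be cut by proteases, and tagging both partners at the same end weakens the signal, for reasons unknown. Put His on CcmK4's N-terminus and leave FLAG on CcmK3's C-terminus. Check that intact CcmK4 is recovered, and judge the partner band against a culture making both His-tagged and FLAG-tagged CcmK4.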